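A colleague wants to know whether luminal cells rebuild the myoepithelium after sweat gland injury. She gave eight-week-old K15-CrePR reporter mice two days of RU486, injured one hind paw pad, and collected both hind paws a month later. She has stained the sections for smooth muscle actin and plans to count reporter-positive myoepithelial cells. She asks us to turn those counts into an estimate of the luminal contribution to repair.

These counts cannot supply that estimate. In adult glands, K15-CrePR marks myoepithelial cells directly, even with a two-day pulse. Basal cells may approach half of the cells with an active promoter, although their share after recombination may differ. Marked myoepithelial cells persist for months, and their own division after injury could look like luminal conversion, even against the uninjured paw.

She should repeat the experiment with daily RU486 on postnatal days 5 through 9, at a piloted pup dose, and still injure at eight weeks. First, she should stain some littermates at day 22 for K8 and smooth muscle actin. In confocal stacks, labeled myoepithelial cells divided by all labeled coil cells should be near zero in each mouse, with luminal labeling well above vehicle levels. Conversion is worth considering only if labeling after repair exceeds what this baseline and leak in separately housed, age-matched vehicle controls could explain.

Labs report mixed results on this age effect, so she should check it against an adult-induced pilot carrying the same reporter.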